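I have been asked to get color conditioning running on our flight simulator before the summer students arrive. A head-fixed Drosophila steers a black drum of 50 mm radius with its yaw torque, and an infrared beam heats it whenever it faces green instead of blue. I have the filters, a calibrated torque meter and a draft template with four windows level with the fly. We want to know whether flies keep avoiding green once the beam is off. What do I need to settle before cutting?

The window height has to change. Eye level looks sensible because ommatidia are densest there, but on black, bars at or below it can yield almost no memory. I could easily miss this, since the flies would still discriminate the colors and escape the heat.

I will center the bars 20° above the eye's equator. Height is radius × tan(elevation), so windows spanning +10° to +30° run from 8.8 to 28.9 mm above the eye. Each will be 40° wide, with colors alternating every 90°.

What seems to count is retinal position, which in front is roughly pattern elevation minus upward head pitch. A head glued 20° nose-up would cancel my correction. I will therefore level every head under a scaled eyepiece, holding the clamp as it sits in the rig.

The angle comes from one strain and apparatus, so I will pilot −20° to +30° in 10° steps with separate flies. My score will be (safe time − punished time)/total time with the beam off. After a Kruskal-Wallis comparison, I will confirm the best height in fresh flies.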